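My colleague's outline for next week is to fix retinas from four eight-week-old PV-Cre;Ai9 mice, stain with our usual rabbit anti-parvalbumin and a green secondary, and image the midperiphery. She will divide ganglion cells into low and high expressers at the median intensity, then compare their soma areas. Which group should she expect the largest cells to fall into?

Review: They may well fall into the low group, yet the same cells can be bright with a chicken parvalbumin stain. Her categories could therefore change with the staining setup.

She should co-stain reporter-free retina with a second, independent antibody, swap fluorophores in another piece, and compare background-subtracted large-to-small ratios in the same cells. Agreement supports calling the difference expression, while the swap shows whether a disagreement follows reagents or detection. Meanwhile, she should rename the groups weakly and strongly labeled, specifying the rabbit antibody and how it was detected.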